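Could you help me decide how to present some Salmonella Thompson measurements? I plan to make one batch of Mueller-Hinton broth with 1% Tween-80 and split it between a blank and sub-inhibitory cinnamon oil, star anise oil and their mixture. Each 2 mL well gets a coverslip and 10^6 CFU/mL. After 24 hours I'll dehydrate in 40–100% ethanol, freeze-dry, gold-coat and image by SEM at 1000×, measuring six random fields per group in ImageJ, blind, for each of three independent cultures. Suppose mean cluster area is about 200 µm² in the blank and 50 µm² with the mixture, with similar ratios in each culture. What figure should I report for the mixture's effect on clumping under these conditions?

The obvious reading is that the mixture cuts mean cluster area from about 200 to 50 µm², which is a 75% reduction, or clusters one quarter the size of those in the blank.

The thing that could undo this is the Tween-80. It is a surfactant, and at 1% it could well loosen clumps and reduce attachment to the coverslip by itself. If it were present only in the oil-treated wells, you could not separate its effect from that of the oils. But you are splitting a single batch of Tween-containing broth among all the groups, so your blank is already the vehicle control. Whatever Tween does alone is built into the 200 µm² baseline, and that baseline leaves plenty of room to see a decrease. The remaining difference comes from adding the oils to that medium, which is exactly the effect you are asking about.

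The groups also share the same dehydration, drying and coating, the fields are chosen at random and measured blind, and the ratio repeats across independent cultures. A fourfold difference obtained that way is convincing.

For presentation, average the six fields within each group for each culture, then calculate the mixture-to-blank ratio for that culture. Report the mean reduction and its spread with n = 3, since the cultures are your independent replicates. Plot the three sets of paired values, with the single oils alongside, and include representative micrographs with scale bars.

The 75% figure holds. You could write: "After 24 hours in Mueller-Hinton broth containing 1% Tween-80, the sub-inhibitory cinnamon and star anise oil mixture reduced the mean area of Salmonella Thompson clusters on coverslips by approximately 75% relative to the vehicle control, from about 200 to 50 µm², as measured by SEM in three independent cultures."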